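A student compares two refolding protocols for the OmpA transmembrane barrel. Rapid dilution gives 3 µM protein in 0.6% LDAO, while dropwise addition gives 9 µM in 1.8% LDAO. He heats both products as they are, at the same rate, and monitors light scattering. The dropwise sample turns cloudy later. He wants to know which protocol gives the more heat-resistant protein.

Both concentrations are threefold higher in the dropwise sample.

1. Does the shared ratio make the comparison fair?

No. Scaling up both can raise the midpoint, apparently because detergent's protection outweighs protein's harm, even with abundant spare micelles.

2. How can he check this, given that evidence across barrels is limited?

He should scan one preparation over a fivefold protein range at constant detergent and an eightfold range at constant ratio. The slopes can have opposite signs.

3. How should he then compare protocols?

He should match protein concentration, LDAO concentration and heating rate, and rescan.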